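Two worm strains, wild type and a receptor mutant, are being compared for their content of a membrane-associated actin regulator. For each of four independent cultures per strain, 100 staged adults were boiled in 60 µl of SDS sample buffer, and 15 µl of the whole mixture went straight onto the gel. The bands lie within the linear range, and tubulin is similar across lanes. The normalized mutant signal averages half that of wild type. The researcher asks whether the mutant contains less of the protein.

Begin with what reaches the lane. If the animals contain an amount T of the protein and preparation discards a share p, the band is proportional to T(1 − p). Comparing the strains gives:

band ratio = total ratio × (1 − p_mutant)/(1 − p_wild type).

The last factor causes trouble when worms are homogenized without detergent and then cleared. Even a slow spin can pellet a large share of a membrane-associated protein, and that share can differ between genotypes. In that case, one needs uncleared lysate and a volume-matched pellet to distinguish loss from redistribution.

Here the animals were boiled in SDS and the whole mixture was sampled. No pellet was discarded, so p is zero for both strains, the factor equals one, and the band ratio estimates the total ratio directly.

The ordinary analysis therefore applies. Divide each band by its tubulin signal, compare strains using the independent cultures as replicates, and report the ratio with its confidence interval. The mutant contains about half as much of the protein, and transcription or turnover is a sensible next question.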